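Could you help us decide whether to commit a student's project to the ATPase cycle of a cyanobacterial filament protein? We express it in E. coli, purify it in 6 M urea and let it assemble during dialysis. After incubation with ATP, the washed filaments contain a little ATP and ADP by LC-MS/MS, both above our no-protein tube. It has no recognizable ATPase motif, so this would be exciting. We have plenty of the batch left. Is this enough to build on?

A quick reading would count all that ATP as newly bound and all that ADP as product. Both can accompany a protein from E. coli through urea and dialysis, and your no-protein tube would show neither contribution. Probably only traces remain, but your signal is small too. Evidence on how often this happens is thin, so check each batch. The essential addition is protein that never receives ATP.

1. Extract some untreated stock to see what it already holds.
2. Set up replicate incubations of protein with ATP, protein alone, ATP alone and buffer alone. Take unseparated aliquots at the start and at intervals.
3. Pellet and wash the remainders identically, and measure recovered protein. Extract all samples with 80% methanol containing labeled internal standards.
4. Calibrate in a verified nucleotide-free matrix, or treat a curve made in protein extract as standard addition. Inject solvent blanks before the ATP-free samples. Resolve ATP from ADP chromatographically, because ATP fragments to ADP in the source.
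5. Work in moles for each nucleotide, using each pellet's own monomer content. Total occupancy is (protein with ATP − ATP alone)/monomer, and baseline is (protein alone − buffer)/monomer. Report both and their difference, the net gain.
6. If the baseline is substantial, follow exchange using ATP labeled differently from your standards. Washing makes occupancies lower bounds, and rapid dissociation calls for an equilibrium method.
7. From the unseparated aliquots, calculate turnover as the complete reaction's ADP formation rate minus the ATP-alone and protein-alone rates, all divided by monomer concentration.
8. Confirm turnover with phosphate release, a mock purification and candidate active-site mutants, each with its own baseline. Neither mutants nor EDTA provide a dependable blank, since activity may persist.

Commit the student if ADP accumulates above the controls and these checks tie the activity to your protein. Claim additional binding only if the gain exceeds replicate uncertainty.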